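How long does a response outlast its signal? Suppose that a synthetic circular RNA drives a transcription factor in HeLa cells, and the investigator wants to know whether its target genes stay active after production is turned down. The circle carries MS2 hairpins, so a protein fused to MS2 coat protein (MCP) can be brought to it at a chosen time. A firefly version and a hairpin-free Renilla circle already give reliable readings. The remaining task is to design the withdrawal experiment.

Everything depends on the depth of repression. If more than half of production continues, sustained transcription could be mistaken for memory. The familiar circle-decay factor YTHDF2 can leave about that much, at least on plasmid-derived circles.

Build MCP fusions of CNOT7 and DCP1A first. Although associated with tails and caps, each can cut a synthetic circle's output roughly tenfold. They may recruit other machinery, but this is unproven. Choose by measured repression, because CNOT7 works even without catalysis, while DCP2, the actual decapping enzyme, is no substitute for DCP1A.

Transfect capped, tailed effector mRNA and the RNase R-treated firefly and Renilla circles at 6:1:1, using 100 ng per well of a 96-well plate. At 48 hours, divide firefly/Renilla by the same ratio with Flag-MCP. Look for about 0.1 or less, with steady Renilla and dependence on the hairpins.

Support comes from one reporter system, so confirm repression on the transcription factor circle and measure onset after delayed effector delivery. Time persistence from when the factor itself falls, and allow for residual production, since shutoff may be incomplete.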